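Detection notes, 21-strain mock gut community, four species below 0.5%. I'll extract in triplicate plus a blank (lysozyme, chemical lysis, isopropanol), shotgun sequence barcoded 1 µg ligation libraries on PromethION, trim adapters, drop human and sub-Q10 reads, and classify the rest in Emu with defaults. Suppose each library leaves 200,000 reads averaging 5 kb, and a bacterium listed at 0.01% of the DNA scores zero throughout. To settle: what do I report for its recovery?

A species making up 0.01% of the DNA should contribute about 20 of 200,000 reads, assuming comparable extraction and read lengths. If every read could be classified, zero in all three libraries would be very unlikely by chance.

However, the listed abundance refers to whole genomic DNA, whereas Emu's default database contains 16S rRNA genes. Only shotgun reads overlapping those genes can identify the organism. As a rough estimate, a 4 Mb genome with five copies would have useful 16S sequence in 0.5 to 0.8% of its 5 kb reads. That gives about 0.1 to 0.16 informative reads per library, or 0.3 to 0.5 across all three. Zero throughout would then occur roughly 60 to 75% of the time even with perfect recovery. Although every bacterium suffers a similar loss, normalisation cannot cancel it once a count reaches zero.

Poor lysis could also reduce this species, since lysozyme works unevenly across bacteria. This result cannot distinguish that from full recovery, and the blank only addresses contamination.

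The appropriate report is "not detected by Emu's 16S classification; extraction recovery undetermined", rather than 0% recovery. All filtered reads should be mapped competitively against the mock's complete reference genomes, for example with minimap2, requiring long, unambiguous alignments spread across the genome and checking the blank for misassigned barcodes. About 20 reads, or 100 kb, per library would indicate proportional recovery. A persistent zero after that would point to real under-representation in the starting material, extraction or library preparation.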